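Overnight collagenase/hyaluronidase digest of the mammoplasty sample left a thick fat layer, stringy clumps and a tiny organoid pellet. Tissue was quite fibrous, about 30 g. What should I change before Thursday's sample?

This sounds like underdigestion, with organoids trapped in the stringy material and fat. The main changes I'd make are finer mincing and less tissue per flask.

Trim away the yellow fat, keep the white fibrous tissue, and mince it to 1 to 2 mm with opposing scalpels. Split 30 g across three or four flasks, with about 5 ml of medium per gram. Use fresh enzyme at roughly 300 U/ml collagenase and 100 U/ml hyaluronidase in DMEM/F12 with 2% BSA, and shake at 37°C and 80 to 100 rpm for about 16 hours, making sure the pieces actually move.

Check a drop under the microscope before harvesting. You want ducts and lobules largely free of stroma. If firm white pieces remain, let them settle, collect the released organoids, and give only the leftovers another two to four hours in fresh enzyme. If well-minced tissue has barely softened, suspect the collagenase and try another lot.

Slimy, stretchy strings are more likely DNA from dead cells than collagen. Test a clump with 100 µg/ml DNase I for five to ten minutes at 37°C in medium containing calcium and magnesium. If it loosens, treat the whole digest before spinning, whereas if it stays fibrous, it needs more collagenase.

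The fat layer itself is normal, but it can carry organoids with it. Transfer it to another tube, shake with warm medium and spin again. Collect organoids at about 80 g for 30 to 60 seconds, and keep all supernatants until you've checked them, respinning at 200 g for a few minutes if necessary. Pre-wet pipettes and tubes with BSA-containing medium, because organoids stick to plastic.

If you still have the clumps from this sample, try DNase and fresh enzyme on them now to learn which matters before Thursday. Should a complete digest still give a tiny pellet, the tissue may simply be poor in epithelium, so ask pathology for pieces from several glandular areas.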